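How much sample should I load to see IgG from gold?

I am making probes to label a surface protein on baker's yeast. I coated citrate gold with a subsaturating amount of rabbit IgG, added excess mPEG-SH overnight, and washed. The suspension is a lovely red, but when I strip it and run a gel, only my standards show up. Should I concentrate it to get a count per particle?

Empty lanes like yours can arise when overnight thiol treatment and washing remove adsorbed antibody, probably by displacement, even from an unsaturated surface. PEG keeps the gold red regardless, so concentrating may reveal nothing.

Remake the probes, first reacting the IgG with 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate (2.5 per antibody, pH 8.6, overnight, 4 °C). That sulfur tether should hold approximately half your input through backfilling. Reports conflict, so run tethered and untethered preparations on one gel. Meanwhile, quote your current loading as an upper limit based on your weakest visible standard.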